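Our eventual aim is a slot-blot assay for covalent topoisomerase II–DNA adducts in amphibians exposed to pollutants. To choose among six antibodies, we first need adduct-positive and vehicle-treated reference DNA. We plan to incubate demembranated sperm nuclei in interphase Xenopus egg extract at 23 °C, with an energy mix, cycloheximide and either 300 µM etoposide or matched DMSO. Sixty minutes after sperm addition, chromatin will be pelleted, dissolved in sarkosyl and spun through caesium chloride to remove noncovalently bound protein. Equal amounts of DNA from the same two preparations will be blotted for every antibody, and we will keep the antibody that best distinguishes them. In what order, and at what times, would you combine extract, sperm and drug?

The immediate job is to make two DNA preparations, one rich in covalently attached topoisomerase II and one with little. Egg extract supplies abundant enzyme, which loads onto sperm chromatin as it decondenses. Etoposide traps that enzyme during its cleavage cycle, and this does not require a nuclear envelope or replication.

Having 300 µM drug present from the start could disturb chromatin remodelling, activate a checkpoint and suppress replication. At sixty minutes, treated and vehicle nuclei might therefore differ in structure, DNA content and bound proteins. That would matter in an experiment about replication or repair, but here the question is which differences reach the membrane.

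Equal DNA loading compensates for unequal replication. Sarkosyl and caesium chloride should remove noncovalently bound proteins, including differently recruited checkpoint factors and untrapped topoisomerase. Extra DNA breaks are unlikely to create much signal with antibodies against this protein. All six antibodies also see the same two preparations, so variation between reactions cannot favour one. Waiting for nuclei to assemble would therefore buy little for this screen.

Repair could remove some adducts during the hour, but the drug remains present and should keep trapping enzyme. Cycloheximide is no obstacle, because topoisomerase is already stockpiled in the egg. The more credible loss comes at harvest, since etoposide complexes can reseal once the drug is diluted, until detergent denatures the enzyme.

I would supplement one batch of extract with energy mix and cycloheximide, split it, and mix etoposide into one half and matched DMSO into the other, keeping solvent at or below about one percent. After roughly five minutes at 23 °C, I would add equal sperm to both, call that time zero, and harvest at sixty minutes. My one precaution would be to keep etoposide in the treated sample's dilution buffer and cushion, with matched DMSO for the control, right up to prompt lysis in sarkosyl. I am fairly confident that adding drug before sperm will give a clear enough contrast to choose an antibody.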